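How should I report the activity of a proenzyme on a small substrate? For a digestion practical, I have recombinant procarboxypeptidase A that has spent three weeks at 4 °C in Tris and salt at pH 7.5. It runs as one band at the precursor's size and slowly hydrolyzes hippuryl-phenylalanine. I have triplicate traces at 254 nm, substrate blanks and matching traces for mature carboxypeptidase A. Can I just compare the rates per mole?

Yes, the ordinary comparison is appropriate.

Refrigerated stocks become misleading when the mature enzyme can activate its own precursor. Urokinase is an example, apparently even as the plasmin-resistant K158E variant, and so it is stored with benzamidine that is removed just before measurement. Your enzyme, however, is a carboxypeptidase, which trims residues from C termini. Activating its precursor takes an internal cut by a separate protease, normally trypsin. A trace of mature enzyme therefore cannot generate more of itself, and you need no storage inhibitor or daily column.

Work up your traces as follows.

1. Fit a line to the early, linear part of each trace. A longer window is fine for the slow precursor, provided little substrate has been consumed.
2. Subtract the mean slope of the substrate blanks.
3. Convert each slope to a concentration per second by dividing by the path length and the difference in molar absorptivity between products and substrate at 254 nm.
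4. Divide by the molar protein concentration in the cuvette. Use each form's own molecular mass, because the precursor is heavier.
5. Calculate relative activity as (precursor rate / precursor concentration) / (mature rate / mature concentration). Carry the uncertainty from both sets of replicates and the blanks into the ratio.
6. Report that ratio together with the substrate concentration, buffer, temperature and age of the preparation. If its interval includes zero, give an upper limit.

The ratio applies to the substrate concentration you used, since the two forms may have different KM values. If you want the class to compare catalytic constants, have them measure a substrate series for each. Procarboxypeptidase A is known to have some activity of its own on small substrates, so a slow rate is a reasonable finding.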